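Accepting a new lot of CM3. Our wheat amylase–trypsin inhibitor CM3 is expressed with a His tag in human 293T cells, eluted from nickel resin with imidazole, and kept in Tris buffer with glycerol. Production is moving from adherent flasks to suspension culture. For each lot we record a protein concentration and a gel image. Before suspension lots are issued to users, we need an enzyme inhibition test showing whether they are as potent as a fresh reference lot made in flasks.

Test these lots against α-glucosidase. Despite its name, CM3 from human cells can inhibit neither α-amylase nor trypsin, and the same holds for 0.19, CM1 and CM3 from Pichia. Those assays could score even the reference as zero. Inhibition of α-glucosidase is the best-supported activity for our material, although the evidence is thin enough to require a pilot.

1. Exchange both lots and a mock purification into 100 mM phosphate, pH 6.8, and remeasure protein. Tris, imidazole and glycerol can interfere with the enzyme.
2. Prepare yeast α-glucosidase at about 0.1 U/mL in that buffer. Adjust it until rates are linear, so that slopes reflect activity.
3. Mix 50 µL of enzyme with 50 µL of each CM3 dilution, and allow 10–15 minutes at 37 °C for binding.
4. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. Keep substrate near or below its Km, because excess can hide competitive inhibition.
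5. Subtract no-enzyme slopes to remove background, then calculate I = 1 − (rate with CM3 / rate with matched buffer).
6. Run the reference first to validate these starting conditions and set the dose range. It must inhibit dose-dependently, acarbose must inhibit, and the mock must not. If the reference fails, try another α-glucosidase source, since sensitivity varies between enzymes.
7. Run the lots together and report relative potency as 100 × IC50(reference) / IC50(new). If inhibition never reaches 50%, use 100 × I(new) / I(reference) at one dose in the roughly proportional range.

Never reject a lot as misfolded solely because it leaves amylase or trypsin uninhibited. Check folding separately by circular dichroism. Tell users that the potency figure does not cover IgE binding or innate immune activity.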